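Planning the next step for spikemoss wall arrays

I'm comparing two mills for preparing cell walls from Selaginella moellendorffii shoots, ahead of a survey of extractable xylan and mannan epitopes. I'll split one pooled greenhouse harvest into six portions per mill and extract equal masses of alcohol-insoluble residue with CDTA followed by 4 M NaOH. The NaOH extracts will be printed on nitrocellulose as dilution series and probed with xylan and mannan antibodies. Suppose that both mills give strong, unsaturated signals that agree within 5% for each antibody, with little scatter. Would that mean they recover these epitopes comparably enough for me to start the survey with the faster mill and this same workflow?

When two methods agree, it helps to ask whether the measurement could have shown them disagreeing. On an array, the usual reason it cannot is that the membrane or the detection system is full, so different amounts give the same spot. Your signals are unsaturated, and the dilution series lets you see them fall as less extract is printed. Two background readings would also agree, but strong signals that follow dilution are hard to explain that way, and both xylan and mannan are expected in spikemoss walls.

Next, think about the extraction. Sodium hydroxide at 4 M swells walls and releases hemicelluloses so effectively that it may erase differences between a coarse and a fine powder. It also removes acetyl groups, which changes what some antibodies can bind. This would matter if you wanted to describe native acetylation or move to a gentler extraction. Your survey will use the same treatment, though, so a milling difference that disappears in alkali does you no harm. Likewise, both mills may leave some polymer in the pellet, but you are measuring extractable epitopes rather than total wall content.

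Finally, consider whether sampling could hide a difference. Pooling the harvest gives both mills the same starting material, and equal masses of alcohol-insoluble residue put the signals on the same basis. Your six portions tell you nothing about variation among plants, but they are the right replicates for comparing preparation methods. With little scatter, a substantial mill effect is unlikely to be hiding behind agreement within 5%.

Yes, with that result you can be confident that the mills recover these NaOH-extractable xylan and mannan epitopes comparably enough for your purpose. Start the survey with the faster mill and the same workflow.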